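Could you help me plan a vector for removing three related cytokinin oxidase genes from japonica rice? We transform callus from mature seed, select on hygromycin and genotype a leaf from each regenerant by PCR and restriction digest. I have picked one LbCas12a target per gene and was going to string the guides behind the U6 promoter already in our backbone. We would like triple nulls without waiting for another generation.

Each leaf genotype records the cutting that happened as a transformed cell grew into callus and then a shoot. Early, efficient cutting gives biallelic sites, while weak or late cutting leaves wild-type, monoallelic or chimeric ones. Weeks in culture do not erase differences between guide constructs, even though Cas12a processes arrays itself.

1. Drop the U6 array, which tends to edit poorly. Simply moving it behind ubiquitin with a ribozyme at either end can be disappointing too.
2. Build three hammerhead-crRNA-HDV units and assemble them in tandem by Golden Gate under their own maize ubiquitin promoter. Drive the nuclease from another strong Pol II promoter. This step matters most, and it needs both the individual ribozymes and the separate cassette.
3. Confirm your digests by amplicon sequencing and calculate f, the proportion of lines biallelic at all three genes.
4. Allow at least ln(0.05)/ln(1-f) lines for a 95% chance of a triple biallelic plant.

Not every lab sees this advantage, and cultures cooler than 32 °C may behave differently. Verify it against your original design, using the same spacers and 30 or more independent lines each.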